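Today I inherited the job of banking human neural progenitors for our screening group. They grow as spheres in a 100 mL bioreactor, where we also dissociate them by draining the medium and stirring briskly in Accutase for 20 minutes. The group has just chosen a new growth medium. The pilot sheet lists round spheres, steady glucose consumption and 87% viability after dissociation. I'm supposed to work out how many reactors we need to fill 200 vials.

I can't size this campaign until I know both how many cells a reactor grows and how many its harvest delivers. The pilot's viability answers neither question. A cell that disintegrates, or gets caught in a web of DNA, is scored as neither live nor dead. With pluripotent aggregates, changing medium can cost roughly one- to two-thirds of a stirred harvest with little warning from viability. Applying that to neural spheres is an extrapolation, which I can check as follows.

1. I'll grow one reactor I can afford to lose in the new medium and another in the previous medium.
2. With the spheres completely suspended, I'll collect 3 mL from each and note the volume left behind.
3. I'll pellet each sample and give it 20 minutes in 1 mL Accutase at 37°C, flicking every five minutes and pipetting apart only at the end. After checking dispersal, I'll take three counts and correct for the threefold concentration.
4. I'll dissociate the rest in the reactor, recording any stringiness, intact spheres or unexpected clarity.
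5. I'll divide the cells obtained (count × resuspension volume) by the cells expected (corrected sample count × volume left), then multiply by 100.
6. I'll judge that percentage against a limit drawn from repeat harvests in the previous medium.

Should the reactor fall well short of its own tube sample, my instinct would be to blame too much enzyme. But the exposure is matched, which makes agitation the likelier culprit. I'd explore slower mixing, gentle off-reactor dissociation and a titration of shear protectant during growth, treating both the diagnosis and the fixes as unconfirmed.

Simply adding reactors would be risky, because a poor harvest may be followed by declining growth. I want three serial passages with stable recovery, expansion and morphology under the final procedure, giving a straight plot of log cumulative expansion against time. Until then, I'll budget using the previous medium's delivered yield.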